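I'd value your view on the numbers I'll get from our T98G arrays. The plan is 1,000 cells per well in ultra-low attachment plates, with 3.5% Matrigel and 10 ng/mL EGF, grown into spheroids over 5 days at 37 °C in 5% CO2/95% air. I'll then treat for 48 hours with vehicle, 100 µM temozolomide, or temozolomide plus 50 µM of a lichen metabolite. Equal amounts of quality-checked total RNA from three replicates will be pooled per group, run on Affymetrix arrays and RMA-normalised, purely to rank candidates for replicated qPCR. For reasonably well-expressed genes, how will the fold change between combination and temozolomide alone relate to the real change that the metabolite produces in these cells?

One consideration is whether the spheroids develop dead cores before treatment. Starting from 1,000 cells, they should reach roughly 300–450 µm by day five. Some central hypoxia is plausible, but substantial necrosis generally needs diameters around 500 µm or more. To distort the comparison, it would have to affect much of the RNA and differ between groups. Here the groups start alike, and dead cells contribute little intact RNA, so the effect should be small.

The measurement itself introduces a more predictable distortion. Background hybridisation and RMA processing pull ratios towards one, most strongly for faint or nearly saturated probes. For reasonably well-expressed genes, this shrinks differences while largely preserving their order. Pooling equal RNA amounts approximates the replicate mean, and any candidate driven by one unusual sample will be exposed by the replicated qPCR.

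The array fold change should therefore give the right direction and approximate ranking of the metabolite's effect in temozolomide-treated spheroids, while modestly understating its size. As a rough guide, a true fourfold change might read as 2.5- to 3.5-fold, whereas readings below about 1.3- to 1.5-fold will be hard to separate from noise. The design suits candidate ranking, and qPCR will often show somewhat larger changes.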